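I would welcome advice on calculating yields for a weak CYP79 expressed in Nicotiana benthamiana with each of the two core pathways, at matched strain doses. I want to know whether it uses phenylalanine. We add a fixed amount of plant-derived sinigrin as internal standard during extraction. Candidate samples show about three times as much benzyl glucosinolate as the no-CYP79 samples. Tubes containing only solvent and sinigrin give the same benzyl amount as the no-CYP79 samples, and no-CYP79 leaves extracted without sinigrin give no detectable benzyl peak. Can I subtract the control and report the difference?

Yes, ordinary subtraction is right for these samples. It becomes unsafe when the living leaf makes the background, because an active CYP79 can suppress that production. The control then overstates the background in the candidate leaves, and you need unsubtracted values and an unrelated active enzyme for comparison.

Your background appears in full without any leaf, and it is missing from control leaves when the sinigrin is left out. It therefore comes in with the internal standard, after harvest. Nothing the enzyme did in the plant can change how much you pipetted into the tube.

1. Confirm from your records that all tubes received the same lot and amount of standard, and that the peaks fall within the linear range of your calibration.

2. Convert each benzyl peak to nmol per extraction, using the sinigrin signal and the appropriate response factor. Work per tube at this stage, because the contaminant follows the amount of standard and is independent of leaf mass.

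3. Subtract the mean amount in the matching no-CYP79 extractions, then divide by the sample's fresh weight. The yield is (sample nmol − control nmol) / grams of tissue.

4. Compare candidate and control with independent plants as replicates. Give the difference with a confidence interval that includes the uncertainty of both groups. A significant excess supports phenylalanine use.

5. Report the corrected yields separately for the two core pathways, since the partner genes affect how much accumulates. Include the blank amount and the detection limit, and say where the blank comes from.

You do not need another enzyme control to justify this correction. Keep the tissue-free tubes and the leaves without standard in future batches, as this host often does make a little benzyl glucosinolate. For the present batch, a single corrected estimate per pathway is appropriate, described as activity in N. benthamiana without any claim about the enzyme's native function.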